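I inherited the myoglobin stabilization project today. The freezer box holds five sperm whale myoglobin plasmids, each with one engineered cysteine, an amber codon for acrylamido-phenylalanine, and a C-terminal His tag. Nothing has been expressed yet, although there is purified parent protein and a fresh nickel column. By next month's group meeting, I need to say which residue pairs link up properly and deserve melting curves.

First I'll put a TAA stop before every tag. Going straight to nickel would be quicker, but that route can leave acrylamide variants as dimers and oligomers, and I could end up blaming perfectly good positions. Later cleavage might be too late. I'll bind the untagged proteins to SP Sepharose at pH 6.0, elute with salt, and keep the full-length fractions. They then get an overnight incubation around pH 8.5 before I score anything. Support for this precaution is slim, so I'll carry one tagged original along to see for myself.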